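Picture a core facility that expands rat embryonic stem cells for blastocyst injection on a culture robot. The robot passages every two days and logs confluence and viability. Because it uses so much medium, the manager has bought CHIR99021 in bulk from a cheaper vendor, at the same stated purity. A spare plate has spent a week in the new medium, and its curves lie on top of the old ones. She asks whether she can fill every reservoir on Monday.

Count chromosomes in a split culture before that medium touches the working stock. CHIR99021 from another supplier can double aneuploidy, or worse, within about three passages while growth and death look normal. Everything this robot logs could miss it, and a purity figure doesn't tell you what the impurities do.

So she divides one karyotyped vial between media differing only in inhibitor source and runs at least three passages. Then she scores about 55 G-banded metaphases per arm, blind, which gives roughly 80% power for a 25-point drop.

Write this down, with p as the euploid fraction and n as the metaphase count. The drop is p_old − p_new, and its approximate 95% margin is 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

She fills the reservoirs only if the new arm meets her injection threshold and the drop plus its margin is tolerable. An unclear answer means scoring more cells, and failure means keeping the old product and unexposed cells. The evidence is too thin to say how often vendors differ, so she has to test hers.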